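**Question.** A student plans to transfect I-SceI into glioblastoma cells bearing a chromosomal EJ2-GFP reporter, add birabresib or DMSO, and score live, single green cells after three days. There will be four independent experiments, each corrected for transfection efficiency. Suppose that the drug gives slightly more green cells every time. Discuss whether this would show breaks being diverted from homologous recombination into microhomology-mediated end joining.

**Model answer.** The design credits every change in a proxy to the process it represents. Wherever a treatment can also act on the proxy, that attribution may be wrong, and reproducibly so. Thus flies seem to shun blue food containing papaverine more than they really do, because the compound somehow dims the dye used to score their meals.

Here the proxy is GFP, which birabresib can elicit from this reporter in the absence of I-SceI, by a mechanism not yet established. The total could rise even while repair falls, so the student might report stimulation of an inhibited pathway.

No claim about diversion is justified until that background is excluded. The student should run drug and DMSO without nuclease, at identical dose and duration. An appreciable increase makes the result confounded, and subtraction is only approximate because the signals may not add. Repair should then be remeasured at 24 hours on pre-cut, non-replicating plasmids, normalised to a transfection marker and to intact plasmids given the same treatment.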